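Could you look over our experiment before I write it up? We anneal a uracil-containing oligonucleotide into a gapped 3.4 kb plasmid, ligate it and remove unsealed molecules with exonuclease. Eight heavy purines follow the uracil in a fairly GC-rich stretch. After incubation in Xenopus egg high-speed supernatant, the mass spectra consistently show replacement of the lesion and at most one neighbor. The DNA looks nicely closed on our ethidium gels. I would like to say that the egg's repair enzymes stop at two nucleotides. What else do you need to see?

I need to see the same substrate supercoiled. Your ligation produces relaxed circles, and these can impose just such a cutoff in egg extract. With negative supercoils, longer patches can go from barely detectable to well over half of the products. The extract's topoisomerases do not make the starting state irrelevant, and your ethidium gel establishes only closure.

Here is my plan.

1. Divide your cleaned preparation in two. Give one portion DNA gyrase and ATP for about three hours at 37°C, and take the other through the same incubation without enzyme. Phenol-extract and precipitate each.
2. Verify the difference on a chloroquine gel or one without intercalator.
3. Prepare a version with lower downstream GC content, which can reveal long patches even on relaxed DNA. Prepare another with ¹³C/¹⁵N labels on the 5′ side, since most egg extract products lose a nucleotide or two there and your present labels miss them. Make both topologies of each.
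4. Run the pairs together at roughly 150 nM plasmid and 1.5 µg/µl protein, then at a second protein concentration. Do not incise the lesion beforehand, because that favors single-nucleotide patches. Follow the reaction to completion, allowing about an hour.
5. Cut out the labeled fragment for negative-ion electrospray. Calculate mass as charge × (m/z + 1.008), allowing +14 Da for U becoming T and about −15 Da per heavy purine lost.
6. Express each peak height as a fraction of all repair products. Loss of all eight downstream labels means a patch of at least nine nucleotides.

Give topology, sequence and extract concentration with every distribution. The evidence for this effect is still narrow, its mechanism is unsettled, and neither form is known to mimic chromatin better, so your own comparison matters. For now, you can claim only a two-nucleotide downstream extent on this relaxed substrate.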